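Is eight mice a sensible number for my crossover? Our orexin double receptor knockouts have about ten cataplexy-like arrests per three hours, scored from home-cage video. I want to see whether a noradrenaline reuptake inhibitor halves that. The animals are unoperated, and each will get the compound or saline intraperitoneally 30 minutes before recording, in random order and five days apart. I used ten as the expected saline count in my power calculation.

Keep ten as your expected saline count and size the crossover in the ordinary way. Baseline counts become badly misleading when mice carry a pontine cannula and are infused shortly before recording. That procedure can remove about 95% of arrests, leaving almost nothing to suppress. Your animals have no implant and are dosed intraperitoneally, and saline by that route leaves arrests near their usual frequency.

For 80% power at a two-sided 5% level, use n = 7.85 × [1/m + 1/(Rm)] / (ln R)², where m is the saline count per mouse and R is the drug-to-saline rate ratio. With m = 10 and R = 0.5, you get about five mice. Extra variation between sessions will push that upward, so check eight with a negative binomial simulation based on your existing videos.

Then compare each mouse with its own saline session, treating arrest frequency and duration as separate outcomes. Score activity as well, so that a general behavioral change is not mistaken for a specific benefit.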